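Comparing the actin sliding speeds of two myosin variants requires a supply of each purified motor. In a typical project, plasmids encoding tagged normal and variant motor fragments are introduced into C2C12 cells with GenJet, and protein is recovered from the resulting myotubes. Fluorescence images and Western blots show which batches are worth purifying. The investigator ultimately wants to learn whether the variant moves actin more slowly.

The comparison depends first on obtaining well-fused cultures. The manufacturer's suspension procedure hinders differentiation, leaving little motor to purify. Instead, transfect adherent myoblasts at roughly 95% confluence. Barely cover each 60 mm monolayer with 500 µL serum-free DMEM, then add complexes formed for 15 minutes from 5 µg DNA and 20 µL GenJet in another 500 µL. Incubate for 20 minutes at 37°C, add 5 mL growth medium, and change to differentiation medium about 3.5 hours afterward. Feed daily and purify on day 7.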